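In an allergic mouse lung, many eosinophils carry Ly6G, the surface protein used to single out another white cell, the neutrophil. An antibody meant to remove neutrophils can reduce both populations, probably by hitting both directly. Neutrophils then get credit for the eosinophils' work.

Cancer researchers meet a mirror image. They discard blood cells bearing CD45, taking them for white cells, but some tumour cells also carry it, probably picked up from white-cell vesicles. In both fields, a trusted badge has unexpected wearers.

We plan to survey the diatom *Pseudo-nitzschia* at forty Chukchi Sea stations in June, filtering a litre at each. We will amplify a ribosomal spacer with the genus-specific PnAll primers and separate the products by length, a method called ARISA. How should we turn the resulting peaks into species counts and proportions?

Membership here rests on one test, applied in an unusual community. Such tests are exclusive only among the candidates someone has checked, and anything else that passes inherits the target's name.

The primer site is the badge, and polar diatoms are its other possible wearers. Since this badge admits rather than excludes, the error follows the lung case. Species counts swell, while each true species' share shrinks.

Sequencing supplies what analogy cannot: PnAll also amplifies *Fragilariopsis oceanica*, a common Arctic diatom. Its 190 bp product falls inside the *Pseudo-nitzschia* size range, so trimming by size misses it. Calibrate against sequenced products, retain 1 bp resolution, and classify every peak before calculating. Set 190 bp aside, and leave unidentified peaks unassigned even to genus. Count confirmed species only, and divide each one's signal by the summed signal of confirmed targets.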